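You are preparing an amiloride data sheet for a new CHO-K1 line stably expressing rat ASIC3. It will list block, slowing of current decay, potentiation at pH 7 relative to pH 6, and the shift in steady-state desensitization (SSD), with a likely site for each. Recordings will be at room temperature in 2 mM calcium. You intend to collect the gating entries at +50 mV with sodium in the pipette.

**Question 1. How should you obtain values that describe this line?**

Measure every effect separately at both −70 and +50 mV. Gating effects are commonly expected to outlast the relief of block, and the slowed decay and relative potentiation are indeed unchanged by voltage. The acidic SSD shift, however, falls from around half a pH unit at −70 mV to around 0.1 at +50 mV with internal sodium, using 1 mM drug. The original plan would make a normal line look almost insensitive on this entry. If you add recovery or SSD onset to the sheet, test those at both voltages too, since their voltage dependence remains unsettled.

**Question 2. How do you run the SSD comparison and know that it is working?**

Use one pipette solution throughout, because replacing potassium with sodium might itself contribute to the loss. Fix calcium, since raising it reduces the shift. At each voltage, condition near pH 6.9 for 20 seconds, with and without 1 mM amiloride. Test at pH 6 without drug and divide by the response to a step from pH 8. Repeat with longer conditioning, because amiloride slows SSD onset. The comparison is working when untreated channels desensitize similarly at both voltages and the drug protects them at −70 mV. Should protection persist at +50 mV, compare internal sodium with potassium before appealing to the pore.

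**Question 3. What can the sheet say about location?**

The shift probably depends on the pore, although binding there has not been distinguished from binding at a coupled site. Compare pore and extracellular mutants, starting with their drug-free gating. Extracellular E79A and E423A abolish the shift, but their baseline midpoints are already half to one unit more alkaline, so altered gating could explain that. Pore mutant G445C, coexpressed 10:1 with wild type, nearly loses the shift while keeping its midpoint, in agreement with the voltage test. Even it may disturb gating, since it barely works alone and the mixed channels also lose the slowed decay.

List the shift with its voltage and solutions, and if it fades on depolarization, describe it as probably pore dependent.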